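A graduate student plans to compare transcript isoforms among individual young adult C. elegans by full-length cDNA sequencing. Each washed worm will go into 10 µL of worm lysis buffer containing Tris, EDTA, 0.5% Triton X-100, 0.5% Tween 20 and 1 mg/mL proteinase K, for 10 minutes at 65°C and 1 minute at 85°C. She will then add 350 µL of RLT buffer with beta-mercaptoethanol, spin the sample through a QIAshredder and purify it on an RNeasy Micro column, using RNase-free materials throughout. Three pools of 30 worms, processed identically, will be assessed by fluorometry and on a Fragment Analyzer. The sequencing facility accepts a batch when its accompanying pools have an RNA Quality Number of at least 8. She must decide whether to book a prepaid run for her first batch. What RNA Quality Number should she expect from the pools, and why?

An RNA Quality Number mainly reflects how intact the ribosomal RNA is, so we need to ask when that RNA is exposed to damage. Once RLT and beta-mercaptoethanol are added, concentrated guanidinium and the reducing agent should disable ribonucleases quickly. The shredder and column are unlikely to cause serious fragmentation, but they cannot repair earlier cuts.

The vulnerable period is therefore the eleven minutes before RLT. Clean materials and washing limit contamination from outside, but the worm brings its own ribonucleases, including digestive enzymes in its intestine. Triton and Tween dissolve the membranes that separate those enzymes from the RNA, yet are too mild to unfold them. EDTA inhibits metal-dependent nucleases, but many ribonucleases need no metal.

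Proteinase K is the best reason for optimism, since it is plentiful and works well at 65°C. However, digestion takes time, and it also strips protective proteins from RNA. With no strong denaturant or ribonuclease inhibitor present, there is a race between destruction of the nucleases and cleavage of the RNA. Thirty worms in the same small volume would make that race harder to win. Such a lysate could serve well for short PCR targets while being poor material for isoform sequencing, where one cut separates a transcript's ends.

Two other explanations for a low score are less persuasive. Heat alone should do limited harm over this interval, because EDTA binds the metals that accelerate hydrolysis. Too little material would be a concern for a single worm, but thirty adults should provide enough for a sensitive Fragment Analyzer assay. Agreement among the three pools would not establish quality either, since all share the same exposure.

She should therefore expect partial degradation, with a real likelihood of scores below 8. I think missing the threshold is more likely than meeting it, although the chemistry cannot give an exact number. She should hold off on the prepaid run and first test pools prepared as planned beside pools frozen and mechanically disrupted directly in RLT, booking only when the method she will use for her single worms clears 8.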